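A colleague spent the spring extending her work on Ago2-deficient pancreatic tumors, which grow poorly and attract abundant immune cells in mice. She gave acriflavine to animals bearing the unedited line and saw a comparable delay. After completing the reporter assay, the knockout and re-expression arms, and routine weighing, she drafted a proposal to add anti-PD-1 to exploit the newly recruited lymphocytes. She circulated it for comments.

**Review.** The proposal relies on lymphocytes that nobody has counted in treated tumors. Her controls address target dependence and general tolerability, yet the host immune system is also exposed to this topoisomerase-inhibiting compound. Where Ago2 deletion brings a roughly threefold gain in leukocytes, acriflavine can bring a twofold loss, and only the deletion may need adaptive immunity. This is not established across models, and labs report differing outcomes, so she should find out for pancreatic tumors.

Two additions should precede the combination. First, she should quantify CD45+ cells and subsets per milligram about five days into treatment and at later harvests. Any decline calls for blood, spleen and treated knockout tumor counts to look for wider effects.

Second, she should run each intervention with its control in intact and Rag2-deficient animals, calculate the intervention-to-control ratio of mean volumes, and test the interaction with host on log volumes. A drug ratio that stays equally low in deficient animals means T and B cells are unnecessary.

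If either result departs from the knockout's, she should confine her immune claim to the deletion and seek another inhibitor.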